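One bright dot in a super-resolution image of a cell can hide several silica nanoparticles. Leave out serum, whose proteins probably keep them apart, and they can form clumps that software cannot split. Dots are then no measure of particles.

At overexcitable fly synapses, a spontaneous electrical blip, supposedly one vesicle's worth, probably often represents several. Divide a stimulated response by that inflated unit and you get too few vesicles. Both measurements mistake a bundle for a single thing.

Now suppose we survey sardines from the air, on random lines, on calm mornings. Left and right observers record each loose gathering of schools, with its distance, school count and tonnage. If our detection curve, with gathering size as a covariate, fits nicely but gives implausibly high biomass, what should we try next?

Again, one record can hold many units, and coarser bundling gives fewer, heavier records. Our observers may each claim part of a gathering beneath them, yet see a remote one whole, like that dot. The curve would take this for overlooked small gatherings and, like the synaptic division, carry the mistake into the answer, here by restoring fish that were never missed.

For sardines this is only a suspicion. But unlike the microscopist, we have recorded what each dot contains. So before refitting, plot total schools and total tonnage in equal-width distance bands, bootstrapping transects to see whether noise could conceal a decline. If the totals drop, fit detection to individual schools. If they hold level while sightings dwindle, use a strip transect across the level range.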